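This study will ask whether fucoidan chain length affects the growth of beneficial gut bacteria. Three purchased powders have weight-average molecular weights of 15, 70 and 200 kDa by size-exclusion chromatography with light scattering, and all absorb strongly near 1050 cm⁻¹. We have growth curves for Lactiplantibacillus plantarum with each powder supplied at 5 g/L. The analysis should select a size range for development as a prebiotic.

Growth will be related to size only after each lot's identity is confirmed. Powder without fucoidan can give both a credible molecular weight and carbohydrate bands. Any mannitol or glucose in it could feed the bacteria and masquerade as a chain-length effect.

Each powder will be examined as received for a sulfate band at 1210–1260 cm⁻¹. We will hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then quantify fucose, glucose, mannitol and uronic acids per gram of powder by anion-exchange chromatography with pulsed amperometric detection. Unhydrolyzed aliquots will reveal free sugars. Combustion analysis will give sulfates per sugar as 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

Only lots in which these measurements agree on major fucose content and substantial sulfate will enter the size comparison. Lots lacking either will be replaced, and those dominated by other components will be reported separately as mixtures. Feeding by free sugars is a prediction, which we will test with matched sugar controls. Any size trend across so few products will be treated as exploratory.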